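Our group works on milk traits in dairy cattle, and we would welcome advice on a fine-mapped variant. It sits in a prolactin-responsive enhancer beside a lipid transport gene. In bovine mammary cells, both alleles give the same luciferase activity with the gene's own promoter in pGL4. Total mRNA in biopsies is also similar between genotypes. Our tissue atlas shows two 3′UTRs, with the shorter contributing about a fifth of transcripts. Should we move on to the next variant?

Keep this variant until you have tested 3′ end processing. Your scarce short isoform suggests a weak proximal polyadenylation site, and enhancers can improve cleavage at such sites without adding transcription. The SV40 site in pGL4 captures nearly all transcripts whichever allele is present, while total biopsy mRNA can conceal a change in isoforms. Support for this mechanism is slim and may not extend to cattle, but you can check directly.

Start by reading the proximal cleavage position from your atlas. Take about 100 bp around it, including the processing elements on both sides, and use that to replace the entire SV40 site. Leave out the rest of the UTR, which could alter RNA decay.

With the bovine promoter throughout, you need SV40 reporters lacking and carrying the enhancer (A and B), and proximal-site reporters lacking and carrying it (C and D). Making B and D for each allele gives six plasmids. Deliver equal molar amounts, with and without prolactin, and normalize to your control reporter.

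For each allele, calculate B/A for transcription, (D/B)/(C/A) for processing, and D/C for net output. The decisive comparison is whether D/C differs between alleles while B/A does not. Be wary of a processing ratio that rises only because B falls.

Follow any difference with linearized plasmids, DNase-treated RNA, and random-primed cDNA. Quantify read-through as qPCR signal beyond the site over signal inside luciferase. The more productive allele should show less. Use an actinomycin D chase and 5′ RACE to exclude altered half-life or initiation.

Finally, edit or delete the enhancer in mammary cells, and measure total mRNA and the long-to-total ratio with and without prolactin. Compare that ratio across your biopsy genotypes too. Measure protein separately before claiming more transporter, because a brighter reporter does not guarantee it.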